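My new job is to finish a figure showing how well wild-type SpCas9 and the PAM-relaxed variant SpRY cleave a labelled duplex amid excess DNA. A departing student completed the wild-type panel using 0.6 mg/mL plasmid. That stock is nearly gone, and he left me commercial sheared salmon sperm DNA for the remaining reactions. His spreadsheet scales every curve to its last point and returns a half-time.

Switching tubes would confound enzyme with competitor. At matched mass, the salmon DNA could suppress cleavage far more, leaving SpRY blank. The spreadsheet would also mislead me, since wild-type can climb quickly to a low ceiling that rescaling turns into apparent completion.

So I'll make more plasmid and put both enzymes through both backgrounds, each at 0, 0.01, 0.05, 0.2 and 0.6 mg/mL. Beforehand, the endpoint of a one-to-one reaction with target will give me each active fraction. Ribonucleoprotein goes in last, and I'll quench aliquots from the first seconds out to two hours.

I'll replace the scaling with cleaved over total target, fit two exponentials with floating amplitudes, or one if that is all the data support, and plot amplitude next to rate. The enzyme comparison belongs at a dose where both cut measurably. Blank lanes give only a detection limit and call for less competitor.

Why the backgrounds differ isn't established. Another guide will test whether my result holds, and a gel shift with dead Cas9 will show whether target binding falls.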